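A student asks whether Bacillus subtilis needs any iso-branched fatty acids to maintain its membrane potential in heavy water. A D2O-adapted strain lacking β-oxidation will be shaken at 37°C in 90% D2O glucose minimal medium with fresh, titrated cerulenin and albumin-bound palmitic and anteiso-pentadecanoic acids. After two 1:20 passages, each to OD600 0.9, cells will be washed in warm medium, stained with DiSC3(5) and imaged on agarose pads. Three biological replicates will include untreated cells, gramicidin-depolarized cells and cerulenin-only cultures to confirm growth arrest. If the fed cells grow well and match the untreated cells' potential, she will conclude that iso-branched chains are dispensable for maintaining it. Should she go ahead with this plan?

The conclusion depends on the fed cells actually lacking iso chains, so consider where those chains could come from. Inheritance is a small concern, because two 1:20 passages dilute the original lipid roughly 400-fold, to well below one percent. Remodeling of the supplements is also unlikely to matter. The strain lacks β-oxidation, and neither shortening nor elongating these acids would create an iso branch.

Continued synthesis is harder to exclude. Fresh cerulenin and arrested cerulenin-only cultures argue against drug decay or takeover by resistant mutants. However, arrest shows only that synthesis is too slow to support growth by itself. The cells still make iso primers from valine and leucine metabolism, so a little remaining FabF activity could supply a minor iso fraction while the supplements provide the bulk. That would hardly matter if she were asking whether most iso chains can be replaced, but she is asking whether any are needed.

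The potential measurement looks reasonable. Albumin can bind DiSC3(5), but the wash should remove most of it, and warm glucose medium should keep the cells energized. Oxygen depletion under a coverslip can depolarize B. subtilis, but that would show up as poor separation between untreated and gramicidin-treated cells. Heavy water is common to all the cultures, and the strain is adapted to it, so it should not confound the comparison.

I would go ahead with one addition, which is to analyze fatty acid methyl esters by GC-MS from washed cells of the cultures she images, using standards to distinguish iso from anteiso isomers. I think the depletion will probably work, but residual synthesis is a risk her controls do not measure. If iso chains are undetectable and the potential matches, she can be fairly confident that they are dispensable under these conditions, down to her detection limit.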